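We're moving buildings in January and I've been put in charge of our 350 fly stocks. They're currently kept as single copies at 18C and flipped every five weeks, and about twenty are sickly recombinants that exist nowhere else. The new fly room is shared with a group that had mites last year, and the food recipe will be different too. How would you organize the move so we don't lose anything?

I'd duplicate everything and keep one set outside the new room until the other has bred there, free of mites, for two generations.

1. Now, expand the twenty recombinants to three or four vials each at 22 to 25C. Verify them, and send copies to another lab before winter shipping gets risky.
2. By November, duplicate the rest, check labels against your inventory and inspect for mites.
3. Test the new food for two generations on the recombinants and a few healthy stocks. Arrange a supply of the old recipe for any that struggle.
4. Ask for your own incubator, clean it, and log its temperature for a week. Have the neighbors' oldest vials checked for mites.
5. Flip one to two weeks before moving, so vials hold larvae. Carry them in insulated boxes in a warmed car, splitting the recombinants between trips.
6. Use dense plugs, mite paper and your own pads and brushes. Flip every four weeks and inspect weekly at first, keeping the previous vial until the next has larvae.

If mites appear, isolate the tray and transfer clean adults every two or three days for several rounds, freezing the old vials.

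If nobody can host a full backup, prioritize whatever you can't reorder. Keep the recombinants duplicated permanently, on staggered flips.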